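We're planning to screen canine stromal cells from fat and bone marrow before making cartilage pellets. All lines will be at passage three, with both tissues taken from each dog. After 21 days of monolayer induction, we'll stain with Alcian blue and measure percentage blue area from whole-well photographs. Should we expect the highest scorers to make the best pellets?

Best answer: People will raise donor variation, but your paired tissues take care of that for comparing sources. I'd look instead at how your score accepts colour from anything in the well. An indiscriminate readout overcredits the ingredient you had in mind. Enzyme inhibition by apple extract, for instance, gets attributed to polyphenols, although an inhibitory protein fraction is present too, probably in part because the fruit's water dilutes the solvent.

Your blue pixels could be cell bodies as well as matrix, so a sheet of stained cells might win and then make poor pellets.

In horse neonatal lines, weak cartilage producers can stain about as heavily as strong ones, but intracellularly. For dogs that's a suspicion, so check location first. Take matched brightfield and phase contrast images at 10× and 20×, and credit only blue outside cells, relative to uninduced wells. Test your choices at 28 days with safranin O and type II collagen staining. If a line has only internal blue, include it too. It should do poorly if the screen transfers.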